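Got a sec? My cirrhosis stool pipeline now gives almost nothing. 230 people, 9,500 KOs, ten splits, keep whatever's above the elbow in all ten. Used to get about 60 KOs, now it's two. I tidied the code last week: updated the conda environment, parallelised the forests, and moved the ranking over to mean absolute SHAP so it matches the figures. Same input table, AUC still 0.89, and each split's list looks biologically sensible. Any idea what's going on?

My bet is the switch to SHAP, which can give less reproducible elbow selections than averaged Gini importance. The elbow depends on the shape of the importance curve, so if a few KOs dominate mean absolute SHAP, the cutoff lands much earlier. Requiring ten out of ten then removes nearly everything, because correlated KOs trade places between splits. The forest can be just as good, hence the unchanged AUC.

Gini isn't steadier on every dataset, so check yours. Count the KOs above the elbow in each split. Short lists point to the cutoff, and even one tiny list caps the intersection. Then rank the same fitted forests with your old measure, presumably Gini, and compare selection frequencies. If about 60 return, you have your answer.

If not, and the lists are long but barely overlap, look at the parallelisation. The old code may have reused a seed or split, inflating agreement, so compare sample IDs and seeds across splits in both versions. If neither explains it, run the old commit in the new environment to check for changed defaults, especially features tried per node.

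If Gini is steadier, select with it, averaged over about 20 differently seeded forests per split, and show SHAP in the figures, provided you say so. Keep the elbow, but also report KOs selected in at least eight of ten splits. Group strongly correlated KOs first, since those carried by the same organism tend to split the credit. If you prune repeatedly, inspect earlier rounds too: when classes separate easily, a few KOs can sustain the AUC while informative ones are discarded.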